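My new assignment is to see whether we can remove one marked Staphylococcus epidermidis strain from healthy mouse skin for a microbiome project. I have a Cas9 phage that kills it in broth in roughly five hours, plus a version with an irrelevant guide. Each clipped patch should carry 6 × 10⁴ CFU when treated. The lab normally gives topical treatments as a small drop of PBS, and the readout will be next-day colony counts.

What has to happen after the drop lands? The phage attaches and injects its DNA, and then the bacterium has to make Cas9 and the guide. Killing takes five hours in ideal conditions, whereas the drop will last about 15 minutes. Dried cells probably won't express much, so I could get a blank result from a sound construct. I'll use a hydrogel to keep them moist.

1. I'll get a sterile, water-based gel with no antimicrobial additives, then check that phage titer and bacterial viability both hold up in it.
2. At 500 particles per cell, I need 500 × 6 × 10⁴ = 3 × 10⁷ particles per patch. Dividing by 0.01 mL gives a stock of 3 × 10⁹ per mL.
3. Shortly before dosing, I'll fold 10 µL of stock into about 40 µL of gel. The irrelevant-guide phage and a phage-free blank get the same preparation, since moisture alone may change growth.
4. With each mouse anesthetized, I'll dispense from a positive-displacement pipette and coat the entire patch. The layer stays wet, and the mouse wakes alone, away from loose bedding.
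5. Before the main run, I'll time how long patches stay moist. This is the check I care about most. If the gel dries or is licked off before five hours, every group gets more gel or a non-absorbent cover, and I'll include bacteria from the covers at harvest.
6. I'll report mean log₁₀ CFU for the irrelevant guide minus that for the targeting guide, both in gel.

I'm extrapolating from thin evidence in S. aureus, and gel might help simply by holding phage in place. Running both phages in PBS as well will tell me whether the vehicle matters for this species. If nothing dies, I'll examine hydration before touching the dose or guide.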